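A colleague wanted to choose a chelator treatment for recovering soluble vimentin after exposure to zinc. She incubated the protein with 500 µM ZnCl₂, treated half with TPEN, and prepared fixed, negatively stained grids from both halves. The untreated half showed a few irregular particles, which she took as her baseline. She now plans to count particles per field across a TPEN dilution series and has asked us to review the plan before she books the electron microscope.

The baseline needs replacing before any dose is chosen. Zinc can turn vimentin into long, thick bundles that scarcely appear on negative-stain grids, despite fixation. Poor adsorption or loss during blotting and washing is the likely, though unproven, reason. Her counts could therefore omit the very structures she wants to disrupt. The essential change is to assemble and observe them on one slide, with no washes.

1. Bring vimentin to 10 µM in 5 mM PIPES, pH 7.0, containing 0.1 mM DTT.
2. Combine 5 µL with 5 µL of 1 mm ZnCl₂ on the glass. Include a positive control at 2.5 mM final zinc, where bundling of hamster vimentin is best established.
3. Apply a coverslip and wait about 15 minutes at room temperature, preventing evaporation.
4. Survey large areas by differential interference contrast before increasing magnification.
5. Run controls with no salt, no protein, and 150 mM NaCl replacing zinc. Check the NaCl reaction by electron microscopy, because its slide can look blank despite successful assembly.
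6. Verify that the fibres contain vimentin. Label some protein with a tenfold molar excess of FITC for 15 minutes, desalt, mix 1:4 with unlabelled protein, and assemble on a slide for confocal imaging.
7. In a separate, unlabelled reaction, add 1 mM Zinquin acid before covering. Excite near 360 nm and collect at 450–520 nm to detect associated zinc.
8. Treat formed bundles with TPEN, starting at 1 mM for 30 minutes against 500 µM zinc, alongside a solvent control. Look for disorganized fibres and weaker Zinquin fluorescence, then vary the dose.
9. Centrifuge parallel reactions at 100,000 × g for 30 minutes and run pellets and supernatants on a gel, since disrupted bundles are not necessarily soluble protein.

She should choose a dose that both disrupts the bundles and returns vimentin to the supernatant, if the series contains one.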